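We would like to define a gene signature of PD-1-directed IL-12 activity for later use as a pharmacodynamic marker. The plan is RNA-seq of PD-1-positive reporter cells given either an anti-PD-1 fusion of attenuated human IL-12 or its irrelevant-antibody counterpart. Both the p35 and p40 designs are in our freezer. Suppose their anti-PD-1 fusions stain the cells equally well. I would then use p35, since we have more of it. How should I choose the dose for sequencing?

Change the construct before choosing a dose. The attenuated human p35 design that retains cell binding gains essentially no potency from anti-PD-1 on PD-1-positive reporters. Your two arms would receive about the same IL-12 stimulus, leaving little targeting-dependent IL-12 response for sequencing to find. The p40 design, whose own cell binding is severely impaired, becomes much more potent when targeted.

Equal staining can't guide you, because the antibody holds either fusion on the cell whether or not signaling improves. To see how the cytokines themselves bind, you would compare them with wild type by flow cytometry, without the antibody, on intact cells carrying both receptor chains.

Thaw the p40 pair and run parallel titrations on your reporters, going high enough to see signaling. Use cells with abundant PD-1 and no competing PD-1 blocker, since the gain depends on that anchor being available. Find the range where the targeted fusion gives a clear response and its matched control gives little. Collect your RNA from p40-treated cells at a dose within that range.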